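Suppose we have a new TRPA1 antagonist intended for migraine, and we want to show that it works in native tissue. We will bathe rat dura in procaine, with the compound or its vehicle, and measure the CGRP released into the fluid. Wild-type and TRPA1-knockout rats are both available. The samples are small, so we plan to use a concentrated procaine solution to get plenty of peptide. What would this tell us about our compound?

It might make a good antagonist look useless. Consider lidocaine on mouse sciatic nerve. At 10 mM, losing TRPA1 removes about nine-tenths of CGRP release. At 30 mM, normal nerves release less and knockouts release more, until even nerves lacking both TRPA1 and TRPV1 look normal. Procaine on dura may behave similarly, but we cannot borrow those concentrations. So first expose wild-type and knockout dura to several procaine concentrations, subtracting each baseline. Then test the antagonist at the concentration that best separates the genotypes, alongside a known partial inhibition to show that we can detect one.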